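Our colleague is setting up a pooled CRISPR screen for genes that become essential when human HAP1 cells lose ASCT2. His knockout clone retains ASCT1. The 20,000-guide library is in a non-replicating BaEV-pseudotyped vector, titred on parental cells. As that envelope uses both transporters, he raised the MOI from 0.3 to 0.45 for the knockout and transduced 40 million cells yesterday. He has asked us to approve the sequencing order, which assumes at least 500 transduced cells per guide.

Guide counts arise from the cells that a vector actually entered, and a titre from parental cells mostly counts entry through ASCT2. With only human ASCT1 available, BaEV entry can fall a thousandfold or more. His 40 million cells could then contain fewer than 20,000 transductants, under one per guide. Guides that never arrived would look like dropouts, and expanding the survivors would not restore them.

Hold the order. The penalty is known only roughly and varies between clones, so he should measure it. He should test several doses on this clone beside parental cells and an ASCT1/ASCT2 double knockout, treating all alike and counting about 100 positives. After subtracting the double-knockout background, the positive fraction f gives the relative efficiency, r = −ln(1 − f)/MOI. Coverage is the number of cells exposed multiplied by f at the screening dose, divided by 20,000. Reaching 500 with f = 0.0005 would take 20 billion cells.

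The screen only requires guide delivery, so the practical remedy is to restart both arms with a VSV-G library titred on each line.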